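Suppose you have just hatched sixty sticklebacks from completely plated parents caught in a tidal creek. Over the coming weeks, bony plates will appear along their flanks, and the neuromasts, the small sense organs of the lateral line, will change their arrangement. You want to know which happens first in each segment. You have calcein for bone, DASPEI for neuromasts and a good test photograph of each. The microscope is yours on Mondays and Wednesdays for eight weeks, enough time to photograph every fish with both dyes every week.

A neuromast count includes only the organs that took up dye, and DASPEI is reported to label unreliably when the same stickleback receives it repeatedly. Missed organs would make new neuromasts seem to arrive late. Worse, each plate's original neuromast normally disappears from view, so failed staining could pass for development. Your good first photograph cannot rule that out.

Calcein can be repeated weekly for about two months. So follow plates in one group, and chart neuromasts in other fish that each meet DASPEI only once.

House twelve fish individually from one week after hatching. Every week, give them 0.2% calcein for 10 minutes, wash twice and image under light anaesthesia. They get no DASPEI during the series.

From the other forty-eight, take six new fish weekly. Give calcein on Monday, then 0.025% DASPEI for 15 minutes on Wednesday. Rinse, image and retire them. FITC and Texas Red filters can serve for this pair, but check your optics. Cover everything from hatchlings of 6–7 mm to fully plated fish, letting your twelve guide the timing. Record length, but order fish by plate count, because size at plate onset varies.

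In each segment, count any calcified sliver as a plate, and score neuromasts as absent, only on the midline, or off it. Take the midline from the plate ridge or neighbouring neuromasts, since it runs above the horizontal myoseptum near the pectoral fin. Then tabulate plates against neuromast pattern. Expect roughly one neuromast first, bone around it next, and then neuromasts above and below. That sequence is inferred across fish and does not establish cause.

The staining warning is unquantified, and laboratories' results are mixed, so it may not hold for you. Check by comparing restained spare fish with stage-matched siblings stained for the first time, throughout all eight weeks.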